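Binding scores are meant to rank antibodies from models of their complexes with an antigen. Averaging over many models steadies the ranking, yet its accuracy can change greatly when another program builds them. One builder possibly samples too few conformations, leaving the same error in every model.

Outlining a small auditory nucleus on brain scans raises a similar difficulty. Patients with tinnitus may appear to respond more strongly than controls under hand-drawn outlines, but not under a template. The reason is unknown, and the p-value from either analysis gives no warning.

These cases have a logic in common: an error bar covers only what was allowed to vary.

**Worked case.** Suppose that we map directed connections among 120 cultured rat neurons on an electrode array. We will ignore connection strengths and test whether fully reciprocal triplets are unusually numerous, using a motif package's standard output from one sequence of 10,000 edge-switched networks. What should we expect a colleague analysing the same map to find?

The random networks correspond to one builder's models. Being successive modifications of one another, they may cover too little ground, shrinking the null spread and making ordinary wiring seem special. The package's statistic corresponds to the outline, a choice made once and never varied.

We cannot assume that the colleague will agree. In some directed biological networks, significance differs enormously between runs of 10,000, and cultured circuits should be checked for this. A second builder is unnecessary for that check: run four or more chains with different seeds, and compare their means, standard deviations and verdicts. Where they diverge, lengthen the switching before and between samples, withholding a verdict if divergence remains.

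Many packages also test concentration, the count divided by all connected triplets, which can point the opposite way. Since our question concerns number, specify the count beforehand, and report any concentration excess as "a larger share of subgraphs."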